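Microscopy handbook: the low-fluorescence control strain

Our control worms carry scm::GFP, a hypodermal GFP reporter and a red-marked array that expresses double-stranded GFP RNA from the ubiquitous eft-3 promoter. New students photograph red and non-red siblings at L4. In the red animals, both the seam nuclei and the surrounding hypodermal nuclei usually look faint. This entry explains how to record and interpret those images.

A hairpin expressed only in the hypodermis, as with dpy-7syn1, can spare the seam despite systemic RNAi. Here, eft-3 drives expression in both tissues, so the straightforward reading applies.

1. Expect both signals to fall, because each tissue makes its own silencing RNA.
2. Keep the exposures set on non-red siblings, so that brightness is comparable.
3. Grade both tissues in each worm, since arrays can be mosaic.
4. Record dimming as knockdown, which here requires no spread.
5. Recheck both reporters if you change promoters, because results on confinement are mixed across labs.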